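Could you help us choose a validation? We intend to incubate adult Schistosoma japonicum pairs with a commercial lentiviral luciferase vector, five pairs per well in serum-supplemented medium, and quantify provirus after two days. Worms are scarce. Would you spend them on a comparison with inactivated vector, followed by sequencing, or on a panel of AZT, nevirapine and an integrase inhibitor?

The panel looks like three independent tests, but all three require a small molecule to enter living worms and remain there. Controls that share a requirement can fail together, and their agreement then lends false confidence. If your adults keep these compounds from the vector's enzymes, three unchanged readings could persuade you that nothing had integrated.

All three kinds of drug, including nevirapine, which is active as supplied, can leave the signal undiminished in intact S. mansoni schistosomula where sequencing supports integration. Restricted access is a plausible but untested reason. Yours is another species and stage, so similar behaviour is only a suspicion, which a treated group could test when you have spare worms.

I would choose the inactivated comparison. Give one group active, DNase-treated vector and another the same dose after two hours at 65°C. Relative provirus should be clearly higher with active vector. From that same DNA, sequence junctions containing the vector end and at least 30 uniquely mapped host bases. If the signal survives heating or junctions are missing, suspect plasmid or unintegrated DNA. If heating removes it and the junctions are authentic, accept transduction.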